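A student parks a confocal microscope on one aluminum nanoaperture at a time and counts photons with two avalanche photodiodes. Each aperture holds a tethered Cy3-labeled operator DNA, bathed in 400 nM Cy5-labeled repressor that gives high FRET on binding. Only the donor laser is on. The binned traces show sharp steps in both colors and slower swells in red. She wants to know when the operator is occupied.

**1. What produces these signals?**

Operator binding transfers energy, so acceptor intensity A rises as donor intensity D falls. Repressor stuck to the aperture also glows under the donor laser, producing red swells that leave D untouched. Using photodiodes instead of a camera does nothing to prevent this.

**2. Why would a cutoff on A/(A + D) mislead her?**

Both processes raise the ratio. Stray light worth 0.4 of the unbound donor signal gives about 0.29, enough to pass the midpoint when true binding reads 0.55. False events appear and real ones merge.

**3. What should she calculate?**

After correcting background and bleed-through and removing donor blinks and bleaching, she should take the median of each molecule's upper donor plateau as D0. The score M = A × (D − D0)² then stays near zero during swells and becomes large during binding. Each trace needs its own threshold, between baseline and clearly anticorrelated events, because M scales with brightness cubed. Support for this score is limited, so she should confirm that a nonbinding operator with 400 nM labeled repressor yields essentially no events.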